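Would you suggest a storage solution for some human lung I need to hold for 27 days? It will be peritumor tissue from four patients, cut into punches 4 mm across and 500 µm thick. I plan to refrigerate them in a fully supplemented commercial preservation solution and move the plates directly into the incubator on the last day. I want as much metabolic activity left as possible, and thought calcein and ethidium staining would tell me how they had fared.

Use TiProtec made up without either of its iron chelators, deferoxamine and LK 614. In punches like yours, refrigerated for three to four weeks and warmed in the same liquid, the chelators lower metabolic activity as read by Alamar Blue. Without them you should keep about half of the fresh signal, roughly five times what the complete formula leaves.

Add a metabolic assay to your plan as well. Calcein and ethidium report esterase activity and membrane integrity, and can look the same across a severalfold gap in metabolism.

Let the punches recover overnight in culture medium, then take a baseline. For this, shake triplicate punches individually for 2 h at 37 °C in 445 µL warm phenol-red-free DMEM/F-12 plus 5 µL Alamar Blue, read at 560/590 nm and subtract blanks.

Put each punch at 4 °C in 500 µL of the chelator-free solution with 1% penicillin/streptomycin, and leave the liquid unchanged. On day 27, give the plates 3 h at 37 °C, repeat the assay and report each result as a fraction of baseline.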